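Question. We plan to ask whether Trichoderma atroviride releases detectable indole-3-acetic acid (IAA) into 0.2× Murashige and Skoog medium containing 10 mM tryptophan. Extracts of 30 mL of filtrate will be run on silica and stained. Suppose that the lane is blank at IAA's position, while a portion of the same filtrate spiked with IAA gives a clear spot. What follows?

Model answer. The test assigns identity by migration, which cannot separate substances that move equally fast. Their signals add together, overstating the expected one. Trichoderma can make metabolites that run with IAA, so a visible spot would need the right colour, a rise with tryptophan and an auxin-active extract.

But an additional compound cannot explain this blank. It could add a spot, whereas the question turns on there being none, and the spiked portion shows that IAA survives extraction and stains in this mixture. No further identity tests are needed.

Read the plate as it stands and report IAA as below detection in this medium. That is credible even for a known producer, since strains that make IAA in rich broth can give none detectable here, despite tryptophan and despite stimulating lateral roots.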